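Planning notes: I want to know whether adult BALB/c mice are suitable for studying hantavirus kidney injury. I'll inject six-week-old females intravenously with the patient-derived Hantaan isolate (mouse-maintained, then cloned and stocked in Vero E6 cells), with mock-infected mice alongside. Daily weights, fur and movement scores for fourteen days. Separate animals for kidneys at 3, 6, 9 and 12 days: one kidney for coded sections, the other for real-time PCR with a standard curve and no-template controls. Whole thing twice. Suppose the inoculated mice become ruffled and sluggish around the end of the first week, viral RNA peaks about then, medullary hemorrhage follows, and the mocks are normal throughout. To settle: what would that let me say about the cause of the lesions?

The material to follow is the inoculum, since mock controls separate its effects from those of handling and injection without identifying its active ingredient. It began in a patient and passed through mice, where it could have acquired a murine virus. Cloning and growth in Vero E6 cells would leave most such passengers behind, because a survivor would have to accompany the selected clone and multiply in monkey cells. Culture could add mycoplasma, along with cell debris and medium. However, nonreplicating material should act within hours or a few days, and ordinary culture mycoplasmas are poor candidates for delayed medullary hemorrhage. A contaminant would have to survive cloning or enter afterwards, sicken adult mice, and mimic both the timing of hantavirus infection and its characteristic renal lesion. That combination is possible but unlikely.

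After injection, much of the virus will be cleared by liver and spleen, while some infects cells in the kidney or elsewhere. Residual inoculum could give an early PCR signal, but it should decline, so a rise toward the end of the first week indicates replication. At harvest, the kidney also contains blood, and extraction pools RNA from that blood with RNA from cortex and medulla. Extraction and reverse transcription lose some copies, but similar losses across days would not create a peak. The final number therefore measures viral RNA in the whole organ, without showing infectivity or which cells were infected. The opposite kidney is a reasonable partner for histology after a systemic inoculation.

The supposed result, reproduced in both runs, would support concluding that infection with this Hantaan isolate causes the illness and renal medullary hemorrhage, making these mice a useful model of that lesion. Routine stock screening would add assurance, but an unidentified contaminant is no good reason to withhold the attribution. Whether the damage comes directly from infected cells or from the immune response would remain open, as would any loss of renal function.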